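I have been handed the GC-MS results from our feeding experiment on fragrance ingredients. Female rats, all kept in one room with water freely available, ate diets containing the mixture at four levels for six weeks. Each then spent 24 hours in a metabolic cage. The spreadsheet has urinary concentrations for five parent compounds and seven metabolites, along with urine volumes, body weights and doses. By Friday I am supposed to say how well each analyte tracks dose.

The usual move would be to multiply every concentration by urine volume to remove dilution, but that could weaken the dose relationship for most of my panel. Shared conditions and a full day's collection have probably averaged out much of the dilution already. Multiplication leaves differences in absorption, metabolism and recovery untouched, and it adds error from urine that never reached the tube.

My lipophilic parents look most at risk, since their concentrations may hardly respond to flow. Even the polar metabolites may gain only a few hundredths in R², or lose, so I should not read a mediocre fit as a sign of dilution. I will start from concentration and take each analyte through these steps.

First, I will plot volume against dose. If there is a trend, conversion changes the signal too.

Second, I will calculate amount as concentration times volume, adding amount per kilogram if weights differ, since our doses are per kilogram.

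Third, using detected values, I will subtract the dose-group means from log concentration and log volume to get residuals c and v. Log amount then has residual variance Var(c) + Var(v) + 2Cov(c,v).

Fourth, I will regress c on v. A slope of −1 means pure dilution, and zero means independence from flow. Only below −0.5 does multiplying reduce log-scale scatter.

Fifth, I will fit both measures against dose in the same rats and bootstrap rats within dose groups for an interval on the R² difference. Concentration stays unless the gain is convincing.

Sixth, I will examine rank correlation and the separation of neighboring doses, because a response that flattens at the top also lowers R².

The evidence behind my expectations is thin and the mechanism is unproven, so these checks get the final say. If anyone wants the fraction of dose excreted, I will need amounts regardless.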